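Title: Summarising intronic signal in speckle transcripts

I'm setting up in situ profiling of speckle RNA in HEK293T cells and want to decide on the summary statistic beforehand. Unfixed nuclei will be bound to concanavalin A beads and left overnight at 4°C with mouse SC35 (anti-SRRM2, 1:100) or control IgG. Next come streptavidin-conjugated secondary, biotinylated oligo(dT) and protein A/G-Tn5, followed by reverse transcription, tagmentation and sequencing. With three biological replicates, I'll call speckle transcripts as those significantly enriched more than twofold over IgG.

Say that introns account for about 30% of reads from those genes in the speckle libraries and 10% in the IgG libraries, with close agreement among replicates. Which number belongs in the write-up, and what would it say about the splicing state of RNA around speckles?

The IgG libraries give you a useful baseline, since they sample the same genes after the same incubation and priming chemistry. Could the difference nevertheless be peculiar to SC35? SRRM2 associates with spliceosomes, so some antibody could reach intron-containing RNA outside speckles. However, SRRM2 is strongly concentrated in speckles, and the tethered primer and Tn5 sample a neighbourhood of roughly tens of nanometres, without requiring the antibody to bind the RNA. The diffuse pool would have to rival that concentrated signal in your enriched genes, which is unlikely if the nuclei retain normal speckled staining.

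The overnight incubation is long compared with splicing, which takes minutes to tens of minutes in cells. But washed nuclei at 4°C have little ATP, so splicing should largely stop. Any residual activity would affect both arms and tend to remove introns, making it a poor explanation for the excess.

Read share also differs from molecule share. Introns are roughly ten to twenty times longer than exons in total, so with uniform coverage, wholly unspliced RNA would give over 90% intronic reads. A few percent of unspliced molecules could supply your 30%, as could many molecules retaining one intron. Oligo(dT) also favours 3′ ends and can prime at intronic A-rich tracts. This prevents conversion to a percentage of unspliced transcripts, but the comparison holds, because an intron must be present to be primed and both arms contain the same tracts.

Report 30% intronic reads against 10% in IgG for the same genes, summarised as a threefold enrichment in intronic read fraction. Show the per-gene comparison too, so readers can see that a few abundant transcripts don't carry it. The result would indicate that RNA around speckles is enriched for incompletely spliced transcripts, probably largely polyadenylated, relative to the nuclear background. It wouldn't mean that 30% of transcripts are unspliced, or establish that their splicing finishes there.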